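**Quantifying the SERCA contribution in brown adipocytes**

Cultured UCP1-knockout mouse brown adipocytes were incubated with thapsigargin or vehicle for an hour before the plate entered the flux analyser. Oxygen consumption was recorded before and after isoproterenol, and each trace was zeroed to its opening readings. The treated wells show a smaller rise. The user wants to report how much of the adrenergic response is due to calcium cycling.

**Likely cause.** The drug was already present when the opening readings were taken. Thapsigargin can increase resting oxygen consumption while leaving the stimulated peak where it was, so zeroing to those readings can create apparent inhibition. This plate has no untreated baseline for the treated wells. Subtracting thapsigargin-only wells will not rescue it, because that assumes the drug and agonist effects add together.

**Remedy.** Repeat the assay with the drug injected during the recording.

1. In medium containing glucose and 2% fatty-acid-free albumin, record the untreated rate, B. This is the essential change.
2. Deliver 5 μM thapsigargin or vehicle from port A. Measure every six minutes for about an hour to obtain D.
3. Add 100 nM isoproterenol and follow the response through its peak, P.
4. Add oligomycin to test whether the response is ATP-linked, and finish with antimycin A.
5. Plot the complete traces without zeroing. Compare D − B, P − B and P − D between groups.
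6. From group means, calculate the sensitive fraction as 1 − (P − B)drug / (P − B)vehicle.

**Interpretation.** A smaller P − D with an intact P − B reflects a shifted baseline and does not show dependence. A smaller P − B supports dependence once toxicity is excluded. If the drug leaves D unchanged, either baseline works.

**Verification.** An intact peak could hide compensation or a respiratory ceiling, and albumin may bind the drug. Test for spare capacity with FCCP in parallel wells, and cross-check with SERCA2 knockdown and 20 μM BAPTA-AM. As a positive control, inhibit ATGL and HSL together, which should remove most of the response.

Expect a SERCA fraction near zero in these cells. That expectation rests on limited work in culture, so confirm it with your own controls.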